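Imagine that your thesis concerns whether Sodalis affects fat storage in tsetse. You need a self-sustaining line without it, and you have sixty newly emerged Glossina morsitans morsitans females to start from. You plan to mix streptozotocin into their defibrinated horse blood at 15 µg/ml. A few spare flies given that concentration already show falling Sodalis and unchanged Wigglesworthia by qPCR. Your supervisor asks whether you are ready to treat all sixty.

Change the dose first. Keeping Wigglesworthia does not guarantee fertile flies. Between 2.5 and 20 µg/ml, streptozotocin makes the ovaries waste away despite normal symbiont density, so each mother leaves one larva at most. Feed just 0.5 µg/ml in every meal, from emergence onward, and the females go on breeding while producing Sodalis-free young. Save every pupa, and judge clearance in the offspring by qPCR and culture. Because this guidance comes from a single colony, count larvae per surviving female against untreated controls through at least the second cycle.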